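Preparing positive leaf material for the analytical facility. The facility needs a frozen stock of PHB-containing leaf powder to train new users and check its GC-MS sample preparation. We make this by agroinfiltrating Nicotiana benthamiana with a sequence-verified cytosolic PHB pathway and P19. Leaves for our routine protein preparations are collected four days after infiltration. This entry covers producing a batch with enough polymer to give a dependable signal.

1. Infiltrate on day 0 and mark the areas, so you can find them again. Include pathway-free leaves to establish background.
2. Treat all marked areas again on day 5 with fresh, identical mixtures, because expression soon fades.
3. Collect on day 13, noting damage. Polymer accumulates slowly, so tissue taken on the protein schedule may contain no detectable PHB.
4. Confirm that the batch exceeds background and the quantification limit before distributing it.
5. Retain both the repeat and the wait unless a pilot supports less, since this timing has not been optimized.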